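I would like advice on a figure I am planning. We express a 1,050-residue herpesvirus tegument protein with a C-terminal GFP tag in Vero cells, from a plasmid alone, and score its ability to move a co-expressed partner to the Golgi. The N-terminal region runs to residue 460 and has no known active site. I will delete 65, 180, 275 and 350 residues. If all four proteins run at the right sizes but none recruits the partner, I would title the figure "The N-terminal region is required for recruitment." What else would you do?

The natural first move is to trust four matching failures, perhaps adding finer cuts. But nested cuts can share one defect, and correct band sizes do not exclude that. In herpes simplex virus pUL37, a long N-terminal deletion retains partial function although shorter ones abolish it. Nobody knows why or how often this happens, so test for it without counting on it.

1. Add a construct lacking all 460 residues, and preferably another with a slightly later boundary.
2. Test two independent clones beside wild type, GFP alone and your 350-residue deletion, with an immunoblot.
3. Express recruitment as a percentage of wild type, scoring constructs even when their own distribution looks abnormal.
4. If the remainder is absent, shift the boundary. If it is present but inactive, add another functional endpoint and a folding test.

Keep your title if the remainder accumulates, appears folded and fails both endpoints. If it reproducibly beats GFP alone, call the region dispensable for recruitment and give the percentage. Until then, use "Four N-terminal truncations abolish recruitment."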